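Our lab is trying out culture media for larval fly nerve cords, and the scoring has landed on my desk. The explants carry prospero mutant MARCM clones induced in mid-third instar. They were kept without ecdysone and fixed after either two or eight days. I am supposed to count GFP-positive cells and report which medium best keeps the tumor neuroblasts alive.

Eight days without metamorphosis is what catches my attention. In larvae delayed that long, late-induced prospero neuroblasts go largely dormant, and many lose GFP but retain Miranda. I could end up ranking media by reporter activity. Whether explants behave likewise is uncertain, so I will stain for Miranda, locate contiguous masses of extra neuroblasts in that channel alone, and count every member. For each medium and day, I will divide green members by total members. If only that ratio drops while totals hold, the cells have persisted and lost their label.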